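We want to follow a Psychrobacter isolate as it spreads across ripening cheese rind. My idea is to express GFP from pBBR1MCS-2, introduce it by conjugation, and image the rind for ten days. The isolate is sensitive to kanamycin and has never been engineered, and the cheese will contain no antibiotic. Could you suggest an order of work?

Leave GFP until last, because pBBR1MCS-2 may enter your isolate yet fail to replicate. It works in at least one Psychrobacter strain, but experience varies between laboratories.

1. Obtain a mobilizable shuttle with a native Psychrobacter replicon, or insert a native plasmid's replication gene, promoter and origin into your vector.
2. Conjugate it empty into the rind isolate, alongside plain pBBR1MCS-2. Colonies with only the shuttle implicate replication.
3. Recover intact plasmid from purified colonies.
4. Measure the fraction still resistant after ten days without antibiotic.
5. Clone GFP into a backbone that persists.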